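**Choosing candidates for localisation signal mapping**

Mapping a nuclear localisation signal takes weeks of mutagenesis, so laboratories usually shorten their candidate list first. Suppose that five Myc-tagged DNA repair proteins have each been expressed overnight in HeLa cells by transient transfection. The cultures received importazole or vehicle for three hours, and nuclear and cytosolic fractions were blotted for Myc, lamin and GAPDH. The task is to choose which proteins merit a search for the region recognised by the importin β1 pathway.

A shortlist based on nuclear loss alone could include proteins whose import never changed, while one requiring cytosolic accumulation could exclude real cargoes. Both assume that the amount of protein stays fixed. Importazole can, however, lower the abundance of transiently expressed proteins within three hours. A true cargo may lose about half its nuclear signal and a little cytosolic signal too, while long-lived loading controls look steady.

Select candidates as follows.

1. Express a non-nuclear Myc-tagged protein from the same promoter, in parallel with the candidates. Give every construct both drug and vehicle, and save some unfractionated lysate.
2. Check fraction purity with lamin and GAPDH. Calculate N as nuclear Myc divided by lamin, and C as cytosolic Myc divided by GAPDH.
3. Estimate the general decline from the control's cytosolic change. Treat its nuclear signal as background, and set aside candidates near that level as unresolved.
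4. Calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle) within each of at least three independent experiments. A uniform fall in abundance cancels out, leaving R near one.
5. Shortlist proteins whose nuclear loss exceeds the general decline and whose R is reproducibly below one, provided that the control shows no similar nuclear loss.
6. Blot the drug and vehicle whole lysates for every construct. If totals fall sharply, check viability and reduce the dose or duration.
7. Seek support by co-immunoprecipitating importin β1, and later by imaging mutants that bind it poorly.

The whole lysates matter because evidence for the decline is limited to a few related proteins under one set of conditions, and other laboratories' results are mixed. The drug may also alter the turnover of individual proteins, so one control may not represent all five candidates.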